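Equal binding to normal and sugar-deficient hamster cells seems to show that a protein ignores those sugars. Yet sugar-making cells of unknown origin can overrun the mutant stock, and every replicate then repeats the error.

Likewise, a harmless edit can seem to disable a bacterial defence system, because its plasmid returns from cloning damaged elsewhere, possibly because intact copies hurt the host. In both cases, what grew differs from what was intended.

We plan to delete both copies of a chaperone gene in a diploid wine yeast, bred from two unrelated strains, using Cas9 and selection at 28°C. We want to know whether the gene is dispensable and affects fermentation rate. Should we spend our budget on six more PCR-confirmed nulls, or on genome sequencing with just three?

Our colonies, like those cultures and plasmids, must grow before being judged. In Candida albicans, independent nulls can all show chromosome-scale loss of heterozygosity (LOH), possibly because only such cells survive. Suspect this in our hybrid too: extra clones could agree while concealing lethality or fermenting differently because of newly homozygous variants. Choose sequencing.

1. Sequence the immediate parent, every null and control edits made by the same method.
2. Plot allele fractions at parental heterozygous sites. Runs shifting from 0.5 to 0 or 1 mark LOH.
3. If all nulls carry large tracts, report essentiality as unresolved and fermentation effects as confounded.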